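A fluorescent lipid sensor is supposed to identify plant lines that accumulate a membrane lipid, by moving to that membrane. In Arabidopsis roots it can remain cytosolic despite a huge rise, possibly because native proteins get there first. My takeaway is that an indicator has requirements of its own.

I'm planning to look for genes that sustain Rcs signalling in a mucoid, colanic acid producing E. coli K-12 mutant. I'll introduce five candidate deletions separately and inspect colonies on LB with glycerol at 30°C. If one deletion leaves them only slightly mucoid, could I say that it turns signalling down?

That inference skips everything between signal and appearance, and a break anywhere along the way would mimic lost activity. Slime is my sensor and signalling my lipid. I might name a regulator when the deletion merely changes where polymer ends up.

So I couldn't say it. Mucoidy probably tracks shed polymer, and a less mucoid strain can have far higher capsule expression. I need RT-qPCR of wza and rprA, normalised to 16S rRNA and the starting mutant. Cells with anchored capsule may not sediment, so I'll try 1 ml at 3,300 × g for 10 minutes and use unspun culture if cloudiness persists. I'll claim reduced signalling only if both transcripts fall.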